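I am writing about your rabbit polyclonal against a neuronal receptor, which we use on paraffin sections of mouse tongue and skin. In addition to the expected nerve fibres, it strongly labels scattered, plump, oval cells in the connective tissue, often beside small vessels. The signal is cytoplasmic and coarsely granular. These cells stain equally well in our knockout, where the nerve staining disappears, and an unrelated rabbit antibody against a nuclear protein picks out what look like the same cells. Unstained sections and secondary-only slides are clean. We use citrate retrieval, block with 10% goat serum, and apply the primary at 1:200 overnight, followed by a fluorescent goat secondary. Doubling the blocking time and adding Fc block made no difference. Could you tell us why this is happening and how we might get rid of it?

These are almost certainly mast cells, whose heparin-rich granules bind antibodies by charge, which explains why serum and Fc block fail. Your knockout shows that this signal is nonspecific and supports the nerve staining. Toluidine blue on an adjacent section should confirm it by staining the granules purple.

Try adding heparin, starting around 100 U/mL, to the block and primary diluent as a competitor. In parallel, try raising NaCl to 0.3 to 0.5 M in the diluent and washes, and titrate the primary to 1:500 and 1:1,000. Run wild-type and knockout sections together, choosing the mildest condition that clears the granules while preserving the nerves.

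If staining persists, label the mast cells with fluorescent avidin in another channel and exclude them from analysis.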